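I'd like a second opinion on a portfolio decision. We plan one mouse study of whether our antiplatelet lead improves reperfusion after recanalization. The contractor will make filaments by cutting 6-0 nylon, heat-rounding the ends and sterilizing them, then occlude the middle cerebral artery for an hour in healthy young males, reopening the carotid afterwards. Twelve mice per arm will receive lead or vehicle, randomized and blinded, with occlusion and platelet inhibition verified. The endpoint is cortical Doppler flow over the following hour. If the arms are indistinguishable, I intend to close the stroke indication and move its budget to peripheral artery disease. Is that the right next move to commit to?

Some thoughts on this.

Closing the indication on a null makes sense only if the vehicle mice have a platelet-dependent flow deficit that the lead could relieve. Randomization and blinding handle bias, and verifying occlusion and platelet inhibition removes two obvious reasons for failure. Twelve per arm should reveal a large effect. Reopening the carotid also removes a mechanical limit on reflow.

So what would platelets be obstructing? A nylon filament blocks the artery mechanically, and withdrawing it restores the lumen without breaking up a thrombus. In patients, residual clot, distal fragments and reocclusion are major reasons to try an antiplatelet. A bare, heat-rounded tip can injure endothelium and provoke some thrombosis, but that is incidental, and nothing in this preparation makes it consistent. It can also perforate the vessel, which would add noise.

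Platelets do contribute to microvascular injury after filament occlusion, so I cannot call the model irrelevant. However, these are healthy young animals with one hour of ischemia, followed for only one more hour. I expect substantial flow recovery on vehicle, and any remaining deficit could reflect vascular constriction, swelling or leukocyte plugging. Cortical Doppler also averages over a superficial volume, so it can miss patchy capillary obstruction and does not see the striatum. Showing that the drug inhibits platelets does not establish that platelets were limiting this signal.

I therefore think there is a substantial risk of indistinguishable arms even with a useful drug, enough that I would not commit to the closure rule. I would spend the one study on a thrombotic middle cerebral artery occlusion recanalized with a thrombolytic, including a reference antiplatelet such as a mouse-active GPIIb/IIIa blocker to show that flow can be improved. If the reference works and the lead fails despite verified inhibition, moving the budget to peripheral artery disease would be justified.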